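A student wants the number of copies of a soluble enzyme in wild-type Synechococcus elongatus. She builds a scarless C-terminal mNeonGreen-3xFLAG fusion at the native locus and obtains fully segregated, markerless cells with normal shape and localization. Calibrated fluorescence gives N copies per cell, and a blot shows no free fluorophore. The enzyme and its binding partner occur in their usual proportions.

Question 1. By what should she divide N to estimate wild-type copies?

She should divide by r, the tagged-to-wild-type abundance ratio. This tag tends to halve protein levels in this organism, so r ≈ 0.5 gives about 2N. Even perfect calibration yields only N, because the missing molecules really are absent.

Question 2. Do the usual proportions with the partner show that abundance is normal?

They do not, because an untagged partner can decline along with the fusion. To find out, she should grow about four matched replicates each of tagged and wild-type cells, measure shared native peptides by whole-cell mass spectrometry, and normalize to the bulk proteome. That ratio then replaces 0.5.

Question 3. How far can she trust the doubling?

It is a starting estimate with sparse support, and some proteins may lose nothing. Other organisms, tags or termini need a fresh ratio. She should not use it for Sec-exported proteins or for fusions that mislocalize, change cell shape or fail to segregate. Broad rankings need no correction.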